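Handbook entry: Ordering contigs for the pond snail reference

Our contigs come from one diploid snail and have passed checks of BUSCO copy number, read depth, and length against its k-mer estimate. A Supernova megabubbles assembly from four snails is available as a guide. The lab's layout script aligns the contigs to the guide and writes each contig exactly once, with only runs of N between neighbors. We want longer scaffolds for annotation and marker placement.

A guide containing both haplotypes causes false duplication when the scaffolder imports its sequence or repeats contigs to match its alternative alleles. In that kind of pipeline, the guide should be one checked pseudo-haplotype from one animal. Our script writes each contig once and adds only Ns, so the guide's extra alleles have no route into the output. Use the existing guide and follow the normal procedure.

1. Record the contig identifiers, the number of non-N bases, and the existing BUSCO summary. These provide the baseline for confirming that the run finished correctly.

2. Align the contigs to the guide using the standard settings. The alignments supply the order and orientation, which are all that we take from the guide.

3. Keep the best-supported placement for each contig, and leave unresolved contigs unplaced. A forced join can put a marker beside the wrong neighbors.

4. Run the layout script and save its placement table with the scaffold file. Retain unplaced contigs in the output, because they may contain genes found nowhere else in the assembly.

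5. Compare the output with the baseline. Every identifier should occur once in the table, and the non-N total should be unchanged. This quick accounting verifies that the script behaved as described. Total length will grow by the inserted gaps.

6. Calculate scaffold N50 and run BUSCO with the same version and lineage set as before. Contiguity should improve while duplication stays about the same. Small shifts can occur because joining contigs changes gene prediction.

7. Review weakly supported joins against the read evidence and break any that it contradicts. Misjoins are an ordinary risk of any guided layout.

8. Send the scaffolds for annotation and marker placement. There is no need to sequence another snail or add a purging stage, because the output contains the same sequence that already passed inspection.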